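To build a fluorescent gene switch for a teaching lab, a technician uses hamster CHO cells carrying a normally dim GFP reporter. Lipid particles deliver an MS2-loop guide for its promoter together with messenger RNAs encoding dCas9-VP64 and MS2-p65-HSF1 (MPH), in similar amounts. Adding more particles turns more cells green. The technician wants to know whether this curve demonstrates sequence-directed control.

MPH rose in step with the guide. Green cells can arise through guided recruitment or through excess MPH acting untargeted. Both routes grow with particle dose, so the curve cannot distinguish them.

Scrambling the guide while retaining its loops removes only targeting. Therefore, specific activation equals targeting minus scrambled percent green.

Dilution preserves proportions, so MPH must change independently. Begin around 0.8 : 0.00625 : 1 (dCas9-VP64 : MPH : guide masses), which needs checking in CHO cells. Titrate MPH with both guides, choosing the least that nearly maximises their difference while scrambled cells remain dim.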